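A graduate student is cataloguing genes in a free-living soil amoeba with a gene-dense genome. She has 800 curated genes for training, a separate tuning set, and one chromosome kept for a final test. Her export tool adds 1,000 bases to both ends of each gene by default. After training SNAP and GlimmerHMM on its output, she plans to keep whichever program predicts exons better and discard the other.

**1. Why might her comparison pick the wrong program?**

It compares them at one flank length, which may suit only one. SNAP can lose up to around ten points of exon sensitivity and specificity with long flanks, as much as several times more training genes would gain. GlimmerHMM tends to hold steady or benefit slightly.

**2. What should she do before choosing?**

She should prepare the same 800 genes with flanks of 250, 500 and 1,000 bases, correct the coordinates, and train both finders three times. Between the start and stop codons of her tuning genes, she counts exons with both edges right. Dividing by curated exons gives sensitivity, and dividing by predicted exons gives specificity. Each finder then competes at its own best length, and the final chromosome is scored once.

**3. Could she simply use 250 bases?**

That is a sensible start for SNAP in a compact genome if she cannot compare lengths. However, the evidence is narrow, and her amoeba may favor another value. Retraining on resampled genes will show whether a lead is stable, since a point or two may be noise.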